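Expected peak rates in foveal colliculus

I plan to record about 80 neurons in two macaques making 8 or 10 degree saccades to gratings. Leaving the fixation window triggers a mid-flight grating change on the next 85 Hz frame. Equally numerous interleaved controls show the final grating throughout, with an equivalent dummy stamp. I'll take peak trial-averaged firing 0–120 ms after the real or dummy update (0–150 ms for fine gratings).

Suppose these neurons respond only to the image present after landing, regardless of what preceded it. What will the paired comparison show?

The paired comparison should show no systematic difference in peak firing between change and control trials with the same final grating. Individual neurons will scatter on either side of the equality line, and roughly four of the 80 may reach p < 0.05 by chance, but the mean difference should be near zero.

The main thing that could separate the conditions is an update arriving after the eye lands, briefly exposing the fovea to the old grating. A macaque saccade of 8 or 10 degrees lasts roughly 30–40 ms, and the eye leaves a typical small fixation window in about the first 10 ms. At 85 Hz, the next frame follows within 12 ms. The final grating should therefore be in place by landing, giving these neurons the same input in both conditions.

The measurement also treats the conditions alike. The dummy stamp falls at the same stage of the saccade as the real update, so variation in landing time blurs both averages equally. Taking the peak of a noisy average overestimates the true rate, but equal trial counts and the same underlying response give the same bias, which cancels in the difference. The longer window for fine gratings applies to both members of each pair, and interleaving spreads slow changes in excitability across both.

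Your design thus gives a sound zero baseline for neurons driven only by the image after landing.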